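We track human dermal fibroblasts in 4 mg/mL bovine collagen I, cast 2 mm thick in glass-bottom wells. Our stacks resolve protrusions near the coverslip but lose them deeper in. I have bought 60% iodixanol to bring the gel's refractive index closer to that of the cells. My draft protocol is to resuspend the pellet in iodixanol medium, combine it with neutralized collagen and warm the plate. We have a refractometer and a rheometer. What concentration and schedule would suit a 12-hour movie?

Aim for about 22% w/v, but introduce it only after the gel has set. Collagen solidifies by assembling into fibrils, and iodixanol inhibits that assembly. As little as 3% can keep it liquid at 37°C, so even the amount arriving with your cells could spoil the casting. The protein is not denatured and can gel again once the iodixanol is dialyzed away.

1. Resuspend the fibroblasts in ordinary medium. Neutralize the collagen on ice at 1x salt, add the cells and cast, preferably at 1 mm.
2. Give the plate 30–60 minutes at 37°C. Proceed when the gels are cloudy and stay put on tilting.
3. Cover them with isotonic iodixanol medium. The index is approximately 1.335 + 0.0016 × percent iodixanol, so 22% gives 1.370, against 1.37–1.375 for cells. Adjust using your refractometer and the sharpness of deep protrusions.
4. Replace the overlay two or three times, because water from the gel dilutes it. Equilibration takes roughly thickness squared divided by diffusivity, an estimated hour at 1 mm or four hours at 2 mm.
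5. Leave iodixanol in the bath throughout the movie, or it will diffuse back out.

This order follows from the inhibition, but how existing fibrils tolerate iodixanol is not established. First prepare three cell-free samples: one untreated, one soaked after setting and one premixed. Judge them by tilting or rheometry, since index matching reduces cloudiness by itself. Failure of the premixed sample alone points to iodixanol. Make sure the soaked gel survives 12 hours, then check fibroblast viability and spreading. Measure any stiffness you report after equilibration in the final medium.

Should you ever need iodixanol present during setting, switch to covalent crosslinking, such as light-cured norbornene-modified collagen with thiolated gelatin. Do not assume that matrix will be fibrillar.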